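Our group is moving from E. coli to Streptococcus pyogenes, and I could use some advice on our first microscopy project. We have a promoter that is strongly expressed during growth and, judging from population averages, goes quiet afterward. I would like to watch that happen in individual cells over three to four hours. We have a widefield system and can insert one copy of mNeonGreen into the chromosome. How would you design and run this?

The decision that matters most is the degradation tag, and your E. coli experience may mislead you. You need a tag because plain mNeonGreen fades too slowly to show shutdown clearly in an afternoon. You would probably pick the ASV form of ssrA and regard LDD as a stable control. In S. pyogenes, expect ASV cells to be nearly invisible and the native tag to give no detectable signal. LDD costs only a little brightness and has a half-life of around three hours, which suits your window.

First, order codon-optimized mNeonGreen joined to the complete ssrA tag of S. pyogenes, with LDD replacing the last three residues and a stop codon following. You can derive other endings by PCR.

Second, prepare untagged and promoterless strains using the identical insertion site, since chromosomal position influences expression.

Third, establish visibility. Use an RPMI-based defined medium for its low autofluorescence, and try about 300 ms with a 100× objective. Growing cells must be plainly distinguishable from the promoterless strain. Do not substitute a calculation for this step, because decay rates make ASV seem much brighter than it proves to be, for unknown reasons.

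Fourth, measure turnover. If your strain is susceptible, add 100 µg/mL spectinomycin during exponential growth, and add water to a parallel culture. With F as fluorescence minus background, k = −ln(F(t)/F(0))/t, and the half-life is ln(2)/k.

Fifth, take images while cells are growing, when they arrest and once an hour thereafter. If synthesis ceases and decay keeps its pace, about four-fifths of the signal will remain after one hour and half after three.

Finally, repeat the antibiotic treatment at arrest and compare single-cell distributions with and without it. Only brightness beyond that of the treated cells supports ongoing expression.

These expectations come from one strain and promoter, with brightness judged qualitatively, so keep the checks. Differences of a few minutes will be beyond this reporter.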